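Dear Amara,

Open a mosquito kept at a high temperature after a malarial blood meal, and you may find parasite cysts on its gut. Yet many such mosquitoes never get parasites in their salivary glands, possibly because the cysts are cleared or never burst. Counting an early stage exaggerates success whenever a later one can fail separately.

That brings me to your proposal.

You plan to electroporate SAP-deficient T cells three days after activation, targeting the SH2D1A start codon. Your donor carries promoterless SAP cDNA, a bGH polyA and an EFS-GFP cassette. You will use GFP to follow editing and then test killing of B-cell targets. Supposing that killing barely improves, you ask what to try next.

Your green cells are the cysts, and SAP production is the journey to the glands. GFP has its own promoter and can appear whether or not that journey is completed. You could believe that correction was good and spend months adjusting the killing assay.

The evidence is limited, but at this locus your layout can leave half the cells green with essentially no SAP. EFS may suppress the native promoter across the polyA, and substituting a native 3′ UTR fragment doesn't help.

So first stain for SAP, and check integration with one PCR primer outside the homology arm. If the insert is there without protein, sorting won't save it. Rebuild as cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. That gives normal SAP levels in the green cells, and those are the cells in which to retest killing.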